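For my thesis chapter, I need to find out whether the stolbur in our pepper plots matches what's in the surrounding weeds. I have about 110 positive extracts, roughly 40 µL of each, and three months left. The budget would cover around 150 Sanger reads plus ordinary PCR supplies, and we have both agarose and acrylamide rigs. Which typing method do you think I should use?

I'd sequence the stamp gene. It separates stolbur strains much better than tuf or 16S, is short enough for one read, and has plenty of published variants for comparison.

1. Aliquot the extracts and try eight from a mix of hosts first, using the published nested stamp primers with 1 to 2 µL of template.
2. Amplify the rest and sequence in one direction, using about 110 reads. Keep the other 40 for failures and reverse reads of new variants. Double peaks may mean mixed infections.
3. Run tuf RFLP as a cheap second marker, digesting separately with HpaII and TaiI, since HpaII alone scores tuf-d as tuf-b. Expect mostly tuf-b, so a match there alone means little. If stamp positives fail with the standard tuf primers, try fusAF1/tufBR1 then fusAF2/tufBR1, running references with the same primers. This rescues failures in beet, but check it on a few of your extracts first.
4. Compare variants by host and plot, and build a haplotype network with reference sequences. Aim to finish bench work in six weeks, leaving time to write.

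If one stamp variant dominates, add vmp1 RFLP with RsaI on your acrylamide rig, which may split it further. That is also the best initial screen if your read price excludes cleanup and money gets tight, since you can then sequence just a few samples per profile and host.

Shared genotypes would support the weeds as a reservoir, but showing the direction of spread needs vector evidence, so word the chapter accordingly.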